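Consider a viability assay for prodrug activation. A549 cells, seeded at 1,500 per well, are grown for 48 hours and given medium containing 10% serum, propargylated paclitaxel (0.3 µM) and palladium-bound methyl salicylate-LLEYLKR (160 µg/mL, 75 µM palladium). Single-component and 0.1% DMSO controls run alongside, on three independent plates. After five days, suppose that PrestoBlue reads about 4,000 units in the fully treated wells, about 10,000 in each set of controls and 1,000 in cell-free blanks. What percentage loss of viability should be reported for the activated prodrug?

I first want to know what besides released paclitaxel could lower the signal. Palladium at 75 µM for five days could bind cellular thiols and injure cells, and the peptide or its salicylate group might have effects of its own. To explain this result, that toxicity would have to remove about two thirds of the cell-derived signal. Yet the catalyst-only wells have the same exposure and read 10,000, like the vehicle wells, so it is not contributing appreciably. The prodrug-only wells similarly exclude substantial intrinsic activity or uncaging by serum, and 0.1% DMSO is a mild, shared background. The propargyl by-product can reach only 0.3 µM, too little to be a plausible poison.

Next I consider the dye. Palladium might alter resazurin reduction or quench resorufin, but that should also show in the catalyst-only wells, and it does not. Medium, serum, plastic and the reagent's own fluorescence give a signal without cells. That is the 1,000-unit blank, and I need to subtract it from both readings.

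Then there is the growth period. After seven days in total, 1,500 A549 cells could have reached confluence in a small well, compressing the control signal and perhaps hiding slight toxicity. This would tend to understate growth inhibition rather than create the drop, and nothing given suggests a correction is needed. PrestoBlue also measures reducing activity, so it combines fewer divisions with cell death, and enlarged paclitaxel-arrested cells still contribute.

I get a relative viability of (4,000 − 1,000)/(10,000 − 1,000), or about 33%. I would report about a 67% loss of viability relative to the vehicle control at five days, measured by PrestoBlue and attributable to catalyst-dependent prodrug activation. Omitting the blank would incorrectly give 60%, and the 67% should not be described as the fraction of cells killed.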